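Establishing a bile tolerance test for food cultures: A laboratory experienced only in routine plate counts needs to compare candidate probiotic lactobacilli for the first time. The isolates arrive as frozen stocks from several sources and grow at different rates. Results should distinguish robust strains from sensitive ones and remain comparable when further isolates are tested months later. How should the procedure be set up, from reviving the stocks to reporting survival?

Use a fixed bile exposure followed by plate counts, which depends less on growth rate than turbidity does. Streak each stock on MRS agar, check purity and bank glycerol aliquots at −80°C. Subculture twice at 37°C, testing each strain in early stationary phase.

Dilute to about 10⁷ CFU/mL in MRS at pH 6.5, with and without 0.3% oxgall. Count the starting inoculum and both tubes after three hours at 37°C, diluting immediately and incubating plates anaerobically for 48 to 72 hours.

Report mean log change from the start, with standard deviation across three independent cultures, alongside the bile-free result and detection limit. If everything survives, try 0.5% and 1%.

For comparability, include the same robust and sensitive strains every run, and reserve one oxgall lot, because potency varies.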